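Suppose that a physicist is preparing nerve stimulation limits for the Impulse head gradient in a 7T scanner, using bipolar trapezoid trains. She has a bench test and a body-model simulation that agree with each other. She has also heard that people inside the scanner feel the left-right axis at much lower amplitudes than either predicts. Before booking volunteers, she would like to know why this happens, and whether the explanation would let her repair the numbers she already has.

The effect is real, but its cause is unsettled. On this coil, the left-right (x) axis stimulates the nose and forehead at about 40% below the bench threshold at a 300 µs rise time, while y and z roughly agree with the bench.

Thresholds on x rise with age and with footward head position, so older volunteers or an unimaged headrest could inflate bench values. Ordinary differences between volunteer groups could also be responsible. The simulation error is unexplained, although the modeling of facial nerves or conductive tissue is a candidate. Correcting for position and age therefore cannot be counted on to repair a bench test.

She should measure x in the scanner, with the real RF coil at deepest insertion and the glabella checked against isocenter on localizers. Volunteers should span the ages to be scanned. At several rise times, she raises the amplitude in 20 mT/m steps to first sensation, then refines in 2 mT/m steps. She sets the limit from those data and, if it restricts performance, moves the head 2 cm footward to gain about 40 mT/m.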